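Dear student,

A hasty reader, finding few blue bellies among flies offered blue papaverine food, would put it all down to distaste. But papaverine makes that dye, indigo carmine, harder to see, for reasons nobody knows, so some meals go uncounted.

The same reader would think that anti-androgens stimulate hormone-starved prostate cancer cells, because the viability dye resazurin glows brighter. Cell numbers haven't risen, and each cell probably just converts more dye. The errors run opposite ways, but both times the treatment has changed the measuring stick. Now to your plan.

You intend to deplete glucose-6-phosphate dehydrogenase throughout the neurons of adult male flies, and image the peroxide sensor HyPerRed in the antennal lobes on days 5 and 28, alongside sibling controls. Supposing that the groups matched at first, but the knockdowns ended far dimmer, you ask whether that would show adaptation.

Your measuring stick also sits exposed to the treatment, and could shrink while the quantity itself grows. Read knockdown for drug and HyPerRed for dye, and your "adapted" neurons might be badly stressed ones that cannot report it.

The analogies supply neither mechanism nor direction. What is known, from slender evidence, is that prolonged redox disruption can turn this sensor dark while age alone dims it less. Redox imbalance is probably to blame, but don't use darkness as a stress score either. At both ages, in both genotypes, check for a response to 600 µM peroxide followed by 10 mM pyruvate, tuning these larval doses for adults. Drop the comparison wherever either group fails. And please save day-28 brains to stain for lipid damage, using 4-hydroxynonenal divided by N-cadherin.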